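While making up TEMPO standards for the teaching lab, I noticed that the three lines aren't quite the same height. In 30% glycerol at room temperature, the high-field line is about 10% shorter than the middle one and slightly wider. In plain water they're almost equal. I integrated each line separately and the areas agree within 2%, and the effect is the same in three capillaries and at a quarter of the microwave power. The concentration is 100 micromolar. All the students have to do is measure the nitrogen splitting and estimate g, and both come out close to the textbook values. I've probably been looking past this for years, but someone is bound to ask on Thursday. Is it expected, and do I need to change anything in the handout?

Yes, it's expected, and the handout's procedure can stay as it is. You're seeing the normal effect of slower tumbling on a nitroxide.

TEMPO's g value and nitrogen coupling both depend on its orientation in the field. In water it tumbles fast enough to average this almost completely, but 30% glycerol is roughly two to three times as viscous, so a little more broadening remains. The two anisotropies combine differently for each nitrogen spin state, and at X-band the high-field line broadens most. Because the height of a derivative line goes as the inverse square of its width, a line only 5% wider is about 10% shorter. The areas stay equal because the three states are equally populated, just as you found.

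The line centres are essentially unaffected. Students can take the splitting as half the distance between the outer zero crossings, and g from the middle crossing and the recorded frequency.

To head off the question, you could add: "The three lines have equal areas, but the high-field line is slightly broader and therefore shorter because molecular tumbling does not completely average the magnetic anisotropy." If you have time on Thursday, a sample in 70 to 80% glycerol next to the one in water makes the effect obvious.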